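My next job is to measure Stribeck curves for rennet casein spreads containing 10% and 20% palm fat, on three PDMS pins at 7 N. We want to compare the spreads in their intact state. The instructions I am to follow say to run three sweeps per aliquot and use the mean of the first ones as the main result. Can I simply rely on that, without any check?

I can rely on keeping the sweeps apart. In these spreads the boundary peak drops and narrows after one sweep, by a recipe-dependent amount, so pooling would distort my comparison. I still need one check, because pins that are running in can also give a high opening peak. After three sweeps I will clean the surfaces and put a fresh aliquot on the same pins. If the high peak stays away, I will condition the pins and retest. If it returns, I will report mean first sweeps for the intact spreads, with sweeps two and three shown separately.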